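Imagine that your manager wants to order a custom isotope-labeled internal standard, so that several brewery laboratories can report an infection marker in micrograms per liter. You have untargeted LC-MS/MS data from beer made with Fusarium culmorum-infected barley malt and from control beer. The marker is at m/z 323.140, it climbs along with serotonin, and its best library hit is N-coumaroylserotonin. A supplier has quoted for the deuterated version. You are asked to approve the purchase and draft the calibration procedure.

Before you sign, ask what those micrograms would be micrograms of. The whole calibration depends on the standard matching the analyte, and your evidence so far would fit an isomer equally well.

Pull up the beer's fragment spectrum and find the acyl ion. For coumaroylserotonin, you need 147.044. What you should anticipate in this beer is 131.050, which is cinnamoyl. Take that from 323.140 and you have 192.090, the mass of serotonin plus oxygen. The formula is still C19H18N2O3, but the oxygen has changed sides.

Now spike an extract with ordinary, unlabeled coumaroylserotonin. If you get a separate peak with a different acyl ion, decline the quote. That labeled compound would elute at another time and could experience different ion suppression, while your calibration curve would describe another molecule's response.

What do you send the laboratories instead? Give them 323.1 → 131.05, optimized on infected-beer extract, and ask for relative responses. Concentrations must wait for a matching standard, and the amine's structure is still unsettled. We also know little about other cultivars and isolates, so have them check the acyl ion in every new matrix.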